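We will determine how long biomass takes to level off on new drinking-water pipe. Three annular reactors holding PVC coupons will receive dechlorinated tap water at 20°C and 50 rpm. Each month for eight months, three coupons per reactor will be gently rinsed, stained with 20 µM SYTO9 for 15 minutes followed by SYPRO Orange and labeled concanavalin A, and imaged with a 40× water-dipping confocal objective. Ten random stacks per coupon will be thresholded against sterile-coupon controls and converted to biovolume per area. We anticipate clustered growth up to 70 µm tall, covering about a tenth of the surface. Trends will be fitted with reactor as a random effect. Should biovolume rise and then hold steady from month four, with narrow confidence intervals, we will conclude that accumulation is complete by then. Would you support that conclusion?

A flat biovolume curve could mean that accumulation has stopped or that the measurement has stopped responding to it. Several possible artifacts seem minor. PVC can fluoresce and adsorb dyes, but sterile-coupon thresholds largely account for that. Gentle rinsing removes loose material, which is reasonable when attached biomass is the target. Concanavalin A can cross-link polysaccharides, but it is applied after growth and after SYTO9. Patchy coverage makes individual fields noisy, yet ninety stacks per month should reveal a broad trend.

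The more serious issue is what the clusters do to the stains and the light. Outer cells and extracellular DNA bind SYTO9 as it enters, so fifteen minutes may not label a dense interior, even though free diffusion across 70 µm takes roughly seconds to a minute. The fairly high dye concentration helps, but the much larger lectin can still be trapped near the surface. A water-dipping objective reduces refractive mismatch without preventing scattering by cells, matrix and mineral deposits. Deep material may therefore fall below threshold increasingly as clusters mature, and sterile coupons cannot reveal that loss.

Thresholding imposes a further ceiling even with perfect staining. Once a voxel counts as occupied, packing more cells or polymer into it adds nothing to biovolume. Clusters whose height is limited by shear could keep becoming denser while their measured volume stays constant. Low overall coverage does not help, because the biomass is concentrated in precisely those clusters. All three reactors would share these biases, so narrow confidence intervals would not exclude them.

The conclusion should not be supported on imaging alone, since there is a real risk of a false plateau. That limitation is fairly certain, although its size is unknown. One addition is warranted: measure biomass per area independently on parallel coupons through month eight, for example as organic carbon in recovered biofilm, with removal verified and sterile PVC as the blank. Accumulation can reasonably be called complete if that also levels off.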